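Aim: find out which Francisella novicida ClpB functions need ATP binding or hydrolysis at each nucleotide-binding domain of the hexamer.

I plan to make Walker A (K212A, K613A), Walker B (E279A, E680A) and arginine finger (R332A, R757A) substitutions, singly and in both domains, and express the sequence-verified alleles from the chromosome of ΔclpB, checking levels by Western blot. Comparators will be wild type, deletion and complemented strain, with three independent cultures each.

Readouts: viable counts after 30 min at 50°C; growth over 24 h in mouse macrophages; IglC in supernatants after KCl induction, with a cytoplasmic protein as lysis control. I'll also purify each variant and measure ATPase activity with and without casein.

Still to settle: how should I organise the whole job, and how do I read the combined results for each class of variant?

I first ask whether each substitution removes only the activity on its label. ClpB's nucleotide sites lie between subunits, and ATP binding at the first domain stabilises the hexamer. K212A and its double mutant are therefore quite likely to assemble poorly, and arginine fingers, being interface residues, are also suspect. Walker B variants should still bind ATP and assemble. This matters because an unassembled protein could look normal on a Western blot yet fail every functional assay, and low ATPase activity would not reveal why.

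I also have to allow for coupling between the rings. A single substitution can raise or lower turnover at the intact domain, so I cannot treat the remaining activity as that domain's normal contribution.

I would build and verify the strains, confirm expression and complementation, and purify the proteins early. Alongside the ATPase assays, I would add size-exclusion chromatography, ideally with light scattering, with and without ATP at matched protein concentrations and physiological salt. Then I would run heat survival, secretion and macrophage growth, scaling each between the deletion and complemented strains.

For variants that assemble, a Walker B defect means that hydrolysis at that domain is needed, although substrate trapping may worsen the phenotype. A Walker A defect with a functional Walker B counterpart means that binding suffices, while failure of both shows a need for hydrolysis without establishing a separate role for binding. An arginine finger defect matching Walker B supports a need for catalysis across subunits. Tolerated singles with a defective double suggest that either domain suffices, and function retained by an ATPase-dead double suggests independence from hydrolysis. Casein stimulation indicates that substrate sensing survives, and secretion and macrophage growth should broadly track together, though heat survival may differ. For variants that assemble poorly, most likely those containing K212A, I would conclude only that the residue supports assembly, and let E279A decide whether first-domain hydrolysis is required.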